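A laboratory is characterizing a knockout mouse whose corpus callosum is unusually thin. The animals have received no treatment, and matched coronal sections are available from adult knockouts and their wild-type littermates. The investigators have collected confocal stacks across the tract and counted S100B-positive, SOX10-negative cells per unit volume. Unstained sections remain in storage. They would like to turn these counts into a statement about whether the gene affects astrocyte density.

Let N be the true astrocyte density and c the fraction of astrocytes that a marker labels, called its coverage. Even with perfect scoring, the observed density is n = cN. Comparing genotypes gives

n(KO)/n(WT) = [c(KO)/c(WT)] × [N(KO)/N(WT)].

The observed ratio therefore equals the true ratio only when coverage is equal, and the densities themselves are accurate only when coverage approaches one. Neither condition is guaranteed. S100B can label nearly all GFAP-positive cells at the callosal midline yet miss a third or more laterally. Excluding SOX10-positive cells removes oligodendroglia but does nothing to raise c. Evidence for this pattern is narrow and may not extend to mutants, so a borrowed correction factor will not do.

To estimate c, stain stored sections of both genotypes for S100B, GFAP, SOX10 and DAPI. Since c depends on location, fix the mediolateral positions and treat midline and lateral fields separately. Among SOX10-negative cells, let G have only GFAP, S only S100B, and B both. If U astrocytes have neither, then

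c(S100B) = (S+B)/(G+S+B+U), and c(GFAP) = (G+B)/(G+S+B+U).

U cannot be observed. Dropping it gives the usable estimates (S+B)/(G+S+B) and (G+B)/(G+S+B), which are consequently upper bounds.

The central rule follows from the first equation: in each subregion, select the marker whose coverage is high and alike in both genotypes.

Only then consider scoring. If GFAP is selected, its absence from the nucleus means you must segment nuclei in three dimensions and score a surrounding shell. Require continuity with a soma or emerging processes to reject passing fibers. Compare against blinded manual counts in each genotype, and count manually if automation fails. Agreement says nothing about c, since both counts omit the same unlabeled cells.

Finally, report marker-positive density. Because U is unknown and GFAP rises with reactivity, confirm any difference with an independent marker, such as locally validated ALDH1L1, before concluding that N changed.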